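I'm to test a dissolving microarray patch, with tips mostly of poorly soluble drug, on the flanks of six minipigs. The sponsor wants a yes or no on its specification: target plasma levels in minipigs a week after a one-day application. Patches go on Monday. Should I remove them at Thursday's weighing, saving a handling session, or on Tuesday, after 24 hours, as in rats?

A cutoff that matches a faster species makes me pause, because it can turn a delay into an apparent inability. Morpholinos, which alter RNA splicing, can look useless in lab-grown retina after days and yet work over weeks. Likewise, these tips can take days to dissolve in living minipigs, and Tuesday's removal may leave almost no depot.

But that misleads me only if I'm asking what the patch can eventually deliver, which would mean establishing wear time in live minipigs. This specification fixes the wear at one day. A patch that needs three days fails it as surely as one that never works, and Thursday's removal could pass it wrongly. I'll take the patches off on Tuesday, at 24 hours.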